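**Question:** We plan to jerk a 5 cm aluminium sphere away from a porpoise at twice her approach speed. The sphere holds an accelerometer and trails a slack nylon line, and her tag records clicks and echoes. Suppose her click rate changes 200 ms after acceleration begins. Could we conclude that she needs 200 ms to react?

**Best answer:** Your clock starts on a sensor that feels something different from what the subject perceives. Whenever such a sensor picks up the apparatus getting under way, the wait for a perceptible cue gets charged to the subject.

Here the line first tightens and turns the sphere. That registers as acceleration but hardly alters the echo, so she probably misses it. This stage can last about 100 ms, so your figure could be double her latency.

Before concluding anything, plot the echoes following each click as an echogram of range against time. Keep trials where the sphere's trace makes a sharp V, and put zero at the apex, where range stops falling and starts rising. Check that echo strength and slope hold steady during the accelerometer's lead, and use the acceleration record to say how hard each pull was.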